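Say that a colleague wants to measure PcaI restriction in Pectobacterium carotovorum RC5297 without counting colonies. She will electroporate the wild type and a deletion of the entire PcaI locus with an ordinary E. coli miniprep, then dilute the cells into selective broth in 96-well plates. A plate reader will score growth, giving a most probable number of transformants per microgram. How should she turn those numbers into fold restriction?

A well turns cloudy when it receives a cell whose plasmid both entered and escaped every active defence. Write the efficiency as U, the yield without restriction, multiplied by the fraction escaping each barrier. Take U as equal between strains.

Let p be the fraction escaping PcaI. The wild type yields Up, and the quantity she wants is 1/p.

Deleting the locus removes that barrier, but also removes the methyltransferase that silences the methylation-dependent nuclease PcaII. If a fraction q escapes the mutant's new barrier, its yield is Uq. Her ratio is then q/p, which equals one when the barriers are equally strong, however strong they are.

Deleting only the endonuclease genes keeps PcaII silent. That strain yields U, giving U/(Up) = 1/p.

To expose a new barrier, hold the recipient fixed and vary the DNA. Give the whole-locus mutant equal amounts of plasmid from itself, wild type and E. coli. A clear advantage of its own over wild-type plasmid points to methylation-dependent restriction. Restoring the methyltransferase should narrow that gap relative to empty vector.

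She should therefore calculate log(endonuclease-only efficiency) − log(wild-type efficiency), using E. coli plasmid with unprotected PcaI sites, and back-transform the mean.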